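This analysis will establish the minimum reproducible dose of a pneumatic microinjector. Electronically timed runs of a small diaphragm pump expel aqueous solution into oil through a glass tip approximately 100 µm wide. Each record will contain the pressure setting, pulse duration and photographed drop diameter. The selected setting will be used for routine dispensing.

The usual first choice would be low pressure, but a weak drive needs longer pulses to eject consistently and can roughly double the minimum dose. We will therefore hold pressure at maximum, omit any restrictor, and descend from 10 ms in 1–2 ms decrements. For each duration, we will count failures and calculate the mean and standard deviation of replicate volumes, using V = πd³/6. We will select the shortest pulse without failures or sharply increased scatter. Because supporting evidence is limited, independent drops will validate the selection.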